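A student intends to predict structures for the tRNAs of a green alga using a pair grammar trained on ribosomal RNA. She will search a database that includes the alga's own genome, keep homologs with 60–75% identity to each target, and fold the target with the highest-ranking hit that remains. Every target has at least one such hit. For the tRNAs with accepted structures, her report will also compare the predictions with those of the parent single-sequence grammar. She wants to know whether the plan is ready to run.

**Question 1. When does the choice of partner make such a grammar predict too many pairs, and does that apply here?**

It happens when a tRNA or 5S rRNA is aligned to an exact copy of itself. The number of predicted pairs grows by about a fifth while the number of correct ones stays about the same, which takes roughly 10 points off positive predictive value (PPV). Her search will find each target's own sequence, but she keeps only hits at 60–75% identity. No exact copy can reach the grammar, so the problem does not apply.

**Question 2. Would she do better to fold each tRNA by itself?**

No. Her partners lie within the recommended range of 55–80% identity, where she can expect both sensitivity and PPV to exceed those of the single-sequence grammar by about 20 points. Folding alone is the right choice for a target whose only available partners are identical to it. All her targets have moderately diverged homologs, so she would be giving up accuracy for nothing.

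**Question 3. How should she carry out the predictions and the planned comparison?**

She should train the two grammars on the same structures, so that different training data do not confuse the comparison. She then folds each target with its selected homolog, and also runs the single-sequence grammar on the targets with accepted structures. Only the algal sequence is scored.

For each grammar, she adds up the correct, predicted and reference pairs across those targets. Sensitivity is the correct total divided by the reference total, and PPV is the correct total divided by the predicted total. She reports each separately, and can divide sensitivity by PPV to state the number of predicted pairs per reference pair.

Her plan is sound as written, and she should run it and use the pairwise structures.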